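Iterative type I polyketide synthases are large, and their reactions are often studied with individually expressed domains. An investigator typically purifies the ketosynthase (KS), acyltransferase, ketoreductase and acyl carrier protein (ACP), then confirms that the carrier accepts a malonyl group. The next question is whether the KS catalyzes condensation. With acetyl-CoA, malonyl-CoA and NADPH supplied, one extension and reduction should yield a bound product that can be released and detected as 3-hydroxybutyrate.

Using only the synthase's own ACP is customary, but it risks a complete false negative. Acceptance of malonyl groups does not demonstrate productive contact with the KS, and a detached carrier may yield nothing even when the KS is active. Altering linkers, time, temperature or substrate concentration may not help.

The first assay should therefore include a parallel reaction with a naturally free-standing type II carrier, such as *Escherichia coli* holo-ACP, which can restore product formation. Supply each carrier at 100 µM holo protein with 5 µM KS, and verify carrier loading and KS priming by mass spectrometry. After three hours at room temperature, release the product with base, acidify, extract, dry and silylate it for GC-MS against a standard. Omitting KS should suppress the signal.

Product with the bacterial carrier alone establishes KS competence and points to the excised ACP. Failure with both settles nothing, because the KS fragment may itself be impaired, and the intact enzyme should then be tested. The rescue has little evidence behind it, and many excised ACPs work well, so the comparison serves as an inexpensive precaution.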